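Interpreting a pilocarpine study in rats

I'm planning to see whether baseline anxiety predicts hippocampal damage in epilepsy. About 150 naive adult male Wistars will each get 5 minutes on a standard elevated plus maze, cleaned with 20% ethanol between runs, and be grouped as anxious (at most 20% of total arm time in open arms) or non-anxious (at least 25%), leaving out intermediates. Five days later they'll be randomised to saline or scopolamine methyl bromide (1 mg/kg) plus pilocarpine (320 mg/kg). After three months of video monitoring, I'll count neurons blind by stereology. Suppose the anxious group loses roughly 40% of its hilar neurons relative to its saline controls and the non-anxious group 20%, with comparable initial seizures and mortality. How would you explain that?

Let's start with what the maze sorts. Could our anxious rats simply move less? We're using open-arm time as a share of total arm time, so a slow rat with the same preferences should score about the same. A nearly immobile rat could be misclassified, but activity would have to drive much of the grouping to change our reading. That is unlikely in healthy, naive animals with intermediates excluded, and closed-arm entries give us a free check.

Next, did the anxious rats just take a bigger hit? Similar convulsions can hide different electrical activity, so some difference remains possible. But comparable seizures and mortality make a hidden difference large enough to double the loss a less likely explanation. Comparing each group with its own saline controls also accounts for different starting neuron numbers.

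Then we have three months in which the groups could diverge. More spontaneous seizures might add damage, which we can examine on the videos. However, most hilar death occurs within days of status epilepticus, and later seizures would be a route from predisposition to damage, leaving the prediction intact.

So we'd read this as baseline anxiety marking a hippocampus that is more vulnerable to a comparable insult. Our leading hypothesis would be greater stress reactivity, with stronger corticosterone responses worsening glutamate and calcium injury in susceptible mossy cells and somatostatin interneurons. Weaker GABA or neuropeptide Y restraint could also produce both traits. Provided the group-by-treatment interaction holds, we can say anxiety predicts neuron loss, though we haven't shown that it causes it.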